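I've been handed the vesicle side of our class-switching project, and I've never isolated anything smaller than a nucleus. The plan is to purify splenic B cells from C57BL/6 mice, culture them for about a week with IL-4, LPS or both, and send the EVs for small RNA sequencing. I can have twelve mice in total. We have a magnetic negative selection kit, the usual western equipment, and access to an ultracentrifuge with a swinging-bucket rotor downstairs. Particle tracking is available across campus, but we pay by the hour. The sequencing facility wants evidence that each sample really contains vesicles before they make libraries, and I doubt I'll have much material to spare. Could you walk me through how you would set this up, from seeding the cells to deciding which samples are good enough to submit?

I'd pilot with three mice, then split three pools of three across your treatments. Seed at 0.5 million cells/mL with 20 ng/mL IL-4, 10 µg/mL LPS or both, in RPMI with 50 µM mercaptoethanol and 10% EV-depleted serum. Give IL-4 alone extra cells, since it yields little.

Collect and refeed on days 3, 5 and 7, recording viability. Spin at 300 × g (10 minutes), 2,000 × g (20), 10,000 × g (30) and 100,000 × g (90), then wash in PBS. Process cell-free medium alongside, because serum contributes RNA and CD9.

Use pilot material from each treatment for non-reducing CD9, TSG101 and calnexin westerns, loading about 10 µg. Choose CD9 because IL-4-only EVs can be blank for CD81 and CD63, making good preparations look empty. Confirm CD9 exceeds the medium blank, with no calnexin. Freeze 90% of each real sample for RNA and track the remainder in one session.

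Agree criteria with the facility first. I'd submit samples with particles well above the blank and enough RNA, favoring harvests above 85% viability.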